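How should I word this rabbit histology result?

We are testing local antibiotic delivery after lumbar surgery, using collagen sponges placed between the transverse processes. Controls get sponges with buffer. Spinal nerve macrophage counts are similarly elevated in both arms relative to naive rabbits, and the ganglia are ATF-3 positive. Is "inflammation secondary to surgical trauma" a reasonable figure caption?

That caption claims too much. A sponge holding just buffer can increase macrophages in nearby nerves, apparently without contact. Positive ATF-3 does not rescue the claim, as an operation without collagen can induce it equally with less infiltration. This rests on limited rat evidence, so check it in rabbits: operate identically, omit the sponge, and subtract those animals' one-week macrophage density from your controls' density. Otherwise, write: "Macrophages increased in both implanted arms, with no detectable antibiotic effect. The buffer-soaked sponge is a likely contributor that this design cannot separate from surgery."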